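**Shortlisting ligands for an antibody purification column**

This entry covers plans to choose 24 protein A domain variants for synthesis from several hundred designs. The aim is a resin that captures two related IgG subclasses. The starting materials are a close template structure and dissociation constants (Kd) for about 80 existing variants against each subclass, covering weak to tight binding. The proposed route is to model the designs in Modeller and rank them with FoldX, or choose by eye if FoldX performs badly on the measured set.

A score calculated on a model reflects the program that built the model as well as the sequence. With variants of the antibody VRC01 on two related antigens, Rosetta models give FoldX about double the correlation with affinity that Modeller models give. Should protein A behave similarly, the proposed route would yield a worse shortlist or needlessly abandon scoring.

1. **Set aside about 20 measured variants.** They provide an independent confirmation. Keep at least 50 across the affinity range for comparison, because small sets can hide large gaps.
2. **Build ten models per complex in each of Rosetta and Modeller.** This is the essential step, since one builder cannot reveal its own effect.
3. **Match the template, minimization and RepairPDB side-chain repair.** Otherwise preparation confounds the comparison.
4. **Correlate each variant's mean FoldX score with ΔG = RT ln Kd, subclass by subclass.** Offsets between targets can flip a pooled trend.
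5. **Graph correlation against model count.** A curve still rising at ten calls for twenty.
6. **Bootstrap over variants to get a confidence interval for the builders' difference.** A handful of extreme binders can carry a correlation.
7. **Act on the interval.** An ambiguous one calls for more variants. A clearly small difference favors the cheaper builder, with a different score if both do poorly. A clear gap favors the winning builder and score as a unit.
8. **Confirm on the set-aside variants, then rank the designs with the same protocol.** Assay the shortlist, because even the best VRC01 pairings correlate only moderately.

*Is it understood why the building program matters so much?*

How it acts remains an open question. Too little conformational variety in Modeller's output is one suggestion, and differing relaxation settings are another. You can pick the better protocol without resolving that, so finish the comparison before placing the synthesis order.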